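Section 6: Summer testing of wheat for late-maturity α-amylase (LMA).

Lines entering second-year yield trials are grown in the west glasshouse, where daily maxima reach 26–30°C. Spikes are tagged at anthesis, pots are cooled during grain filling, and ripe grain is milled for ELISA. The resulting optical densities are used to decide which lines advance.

1. Sow Hartog and Janz as negatives, because they normally stay low after shock. Choose substitutes by phenotype, as markers cannot identify them.
2. Add Halberd and susceptible tall and semi-dwarf checks. Replicate all controls with and without shock to reveal their responses.
3. Cool the shocked controls alongside the entries from about 28 days after anthesis. Record the drop, since prior warmth can strengthen induction.
4. Use Halberd only to show baseline and induction severity. Tall 7B-resistant standards can turn positive after summer cooling, so a cutoff based on them may pass susceptible lines. Experience elsewhere is inconsistent, so check Halberd's response here.
5. Repeat the run unless both negatives remain near their unshocked values and shocked susceptibles clearly exceed them. Reputation alone does not verify a control.
6. Calculate the cutoff as the shocked negatives' mean log optical density plus three standard deviations. Validate this convention locally.
7. Retest narrow tall failures, because semi-dwarf negatives can be strict. Regrow summer-only failures unshocked at 22–23°C by day and 15°C by night, because summer shocks can reorder lines.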